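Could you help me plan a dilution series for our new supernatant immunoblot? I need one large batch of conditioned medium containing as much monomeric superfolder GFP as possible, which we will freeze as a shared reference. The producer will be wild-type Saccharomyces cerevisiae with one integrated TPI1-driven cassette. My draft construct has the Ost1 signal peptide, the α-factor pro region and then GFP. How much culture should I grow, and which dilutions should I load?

Stacking those two elements is the usual choice, but here it lowers yield. The pro region mainly helps this GFP enter the endoplasmic reticulum posttranslationally, and cotranslational Ost1 already ensures entry. The hybrid speeds export and works well in Pichia, but in your host it loses more product to the vacuole through Vps10.

Fuse GFP directly to Ost1, preserving signal peptidase cleavage. Results vary among labs and proteins, so first blot medium and cells for yield and product size, comparing Ost1 alone, the hybrid and the complete α-factor leader. Base your volume and dilutions on the winner.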